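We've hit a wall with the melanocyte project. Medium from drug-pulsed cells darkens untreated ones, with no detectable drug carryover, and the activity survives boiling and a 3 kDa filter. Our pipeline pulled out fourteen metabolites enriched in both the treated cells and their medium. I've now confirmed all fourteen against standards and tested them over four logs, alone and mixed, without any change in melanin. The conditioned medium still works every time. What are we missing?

My best bet is that the pipeline discarded your factor by requiring enrichment in both cells and medium. A secreted signal can stay flat or even fall inside the cell, while dilution keeps it below the peak-picking threshold in the medium. I'd rerank the medium data alone, including unnamed features and those absent from controls, which missing-value filters often remove. Then take everything that changed in the cells, in either direction, and integrate it in the raw medium files by mass and retention time, with no intensity threshold. Many decreases will just reflect consumption or reduced synthesis, so promote those that rise outside. If you have a related drug that reaches the same target without causing darkening, favor changes it doesn't produce.

There are two other good possibilities:

- Your method may not see it. Prostaglandins can act at nanomolar levels and usually need a targeted assay. Small peptides also fit, since alpha-MSH and endothelin-1 are both under 3 kDa.
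- The cells may have depleted something or shifted the pH. Low cysteine favors dark eumelanin, and higher melanosomal pH increases tyrosinase activity.

At the bench, first check the pH and run twofold dilutions in fresh medium, alongside control conditioned medium. Activity that survives a fourfold to eightfold dilution points to an added factor. If it vanishes at 1:1, try restoring cystine and other nutrients to undiluted medium. Include cell-free wells, because released melanin precursors can darken on their own.

If it is an added factor and the reanalysis doesn't reveal it, let the bioassay find it:

- Collect 20 to 50 mL each of active and control medium, serum-free if activity persists, and take the 3 kDa filtrate.
- Treat an aliquot with proteinase K, then boil and refilter it, with an enzyme-only control. Loss of activity suggests a peptide.
- Pass the rest over C18, keeping the flow-through and eluting with 20, 50 and 100% methanol. Dry the eluates and test at one and three times the original concentration, separately and recombined, in case two components are needed.
- Split the active fraction by HPLC, using HILIC if it was the flow-through, and look for features that track activity across neighboring fractions.

If activity is lost during fractionation, fall back on inhibitors. Indomethacin on the donor cells tests for prostaglandins, while MC1R or endothelin B antagonists on the recipients test the obvious peptides. I wouldn't buy more standards until one of these narrows the field.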